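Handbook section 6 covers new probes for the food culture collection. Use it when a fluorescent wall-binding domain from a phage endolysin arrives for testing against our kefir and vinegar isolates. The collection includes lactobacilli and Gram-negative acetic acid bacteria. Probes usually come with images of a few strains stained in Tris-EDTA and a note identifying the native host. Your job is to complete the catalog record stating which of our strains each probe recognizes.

An image of EDTA-treated cells shows binding only to what the treatment left behind. EDTA can uncover deep sites while releasing lipopolysaccharide and disrupting S-layers, so either a Gram-negative or a Gram-positive binder may appear dark.

1. Enter strains that were dark in the supplied images as unresolved, because their native surfaces have not been tested.
2. Prepare an untreated and an EDTA portion of every strain. This step matters most. Do not omit acetic acid bacteria for lacking the expected wall polymer, since their outer surface may carry another ligand.
3. Begin with washed exponential-phase cells and about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, with or without 10 mM EDTA. Allow one hour at 37°C, then wash twice. Matched handling isolates the effect of EDTA.
4. Include free tag and a binding-site mutant to check surprising positives. Test the mutant on the native host first, because some substitutions leave binding intact.
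5. Find whole cells in phase contrast before judging fluorescence, as fragments can also take up probe.
6. Catalog every strain labeled without EDTA as recognized, because that condition represents its native surface. Add "EDTA-sensitive" if its partner is dark. Signal in both tubes fits an anchored ligand, although the ligand need not be the same. A gain with EDTA suggests covered or occupied sites. Reserve "no detectable binding" for two dark tubes.
7. Where signal is lost, pretreat fresh cells with EDTA, wash, replenish divalent cations and stain. Returning signal points toward cation dependence, and its continued absence points toward a removed ligand.
8. Test killing by the parent endolysin separately, since its killing and labeling ranges can differ.

This precaution rests on limited qualitative evidence from an S-layer homology domain, and the surface ligands remain unidentified. Keep both sets of images so that users can see whether it matters for each new probe.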